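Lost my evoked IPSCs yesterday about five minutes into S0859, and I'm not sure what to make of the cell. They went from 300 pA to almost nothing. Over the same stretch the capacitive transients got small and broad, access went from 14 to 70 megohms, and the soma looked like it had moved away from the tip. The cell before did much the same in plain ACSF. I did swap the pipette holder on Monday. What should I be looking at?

Look at the new holder first. Access rising from 14 to 70 megohms, with the soma and tip separating, says the pipette drifted and you lost access. That is enough to explain the shrinking IPSCs, and the same thing happened in plain ACSF, so exclude both cells and draw no conclusion about S0859.

Check that the O-ring or cone washer fits your glass diameter, the cap is snug, and the holder sits firmly in the headstage. Then anchor the pressure tubing and headstage cable with a little slack, since either can pull the tip slowly sideways.

Before using another slice, park a pipette in the perfused bath, mark its tip on the monitor and watch for 15 minutes, applying suction and switching reservoirs as usual. It should stay within a micron or two. If it moves, refit the old holder and repeat. If it still moves, check the headstage clamp and manipulator. If the tip holds still, watch a landmark in a slice instead, and fix any movement with a better-fitting harp and steady flow and bath level.

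Once it's stable, get a 20-minute recording in ACSF before trying the drug again. Put a 5 mV test pulse in every sweep, and accept cells only if access stays below about 25 megohms and changes by less than 20%. If IPSCs still fall in S0859 with steady access, check the conductance evoked by isoguvacine puffs in TTX before crediting bicarbonate transport. The drug can block GABA-A receptors at 50 µM, though its potency in slices is uncertain.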